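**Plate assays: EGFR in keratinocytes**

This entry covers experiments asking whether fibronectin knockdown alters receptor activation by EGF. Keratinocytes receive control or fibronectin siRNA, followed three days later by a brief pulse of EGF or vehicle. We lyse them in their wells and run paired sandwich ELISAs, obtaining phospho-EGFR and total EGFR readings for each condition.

1. Reserve matched wells without EGF, because stimulation internalizes EGFR.
2. Apply membrane-impermeable biotin, quench, lyse, and measure streptavidin-captured EGFR against a stable surface control (S). Matrix depletion can alter accessible receptor even when the total ELISA stays flat.
3. Obtain vehicle-subtracted phospho/total (R) and EGFR per unit lysate protein (T). Scale R, S and T to control siRNA so runs are comparable.
4. Compute R × T/S per replicate to index activation per surface receptor.
5. Record R, S and the index together, since opposing changes can cancel in R.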